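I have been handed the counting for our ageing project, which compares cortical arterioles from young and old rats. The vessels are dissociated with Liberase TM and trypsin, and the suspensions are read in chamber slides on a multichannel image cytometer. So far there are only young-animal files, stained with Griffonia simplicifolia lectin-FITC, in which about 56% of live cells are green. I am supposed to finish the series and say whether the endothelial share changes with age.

First I need to know what the green cells are. Mouse brain practice would suggest endothelium, but in this kind of rat digest the lectin marks smooth muscle and leaves CD31-positive cells dark. Counting with a camera won't change that. I could end up tracking muscle while reporting about double the true endothelial share. For now, I'll rename the column "Lectin-positive cells, presumptive vascular smooth muscle (%)".

The evidence is thin and labs disagree, so I'll check both age groups.

1. I'll remove meninges and myelin, digest the cortex gently, and pass it through a 10 µm mesh. I'll dissociate the retained arterioles apart from the filtrate, which holds capillary pericytes and parenchymal cells.
2. I'll stain pilot aliquots with lectin-FITC and anti-CD31-PE. This matters most. I expect two populations with one colour each. If many cells show both, I can't identify muscle by lectin alone.
3. I'll add anti-CD11b in a third colour to exclude microglia and perivascular macrophages.
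4. I'll calculate percent smooth muscle as 100 times the lectin-positive, CD31-negative, CD11b-negative count divided by all live single cells. The endothelial share, which answers the ageing question, will come from CD31-positive, CD11b-negative cells over the same denominator.
5. In another aliquot, I'll label both CD31 and CD11b with PE antibodies, remove those cells with anti-PE magnetic beads, and capture the lectin-positive cells with anti-FITC beads.
6. I'll compare the captured cells with whole cortex and the PE-positive fraction by quantitative RT-PCR. Acta2 and Myh11 should be enriched, with endothelial, myeloid, glial and neuronal markers depleted. Only then will I drop "presumptive".

The existing files can't supply an endothelial count, so I need fresh young samples. If we change the lectin or enzymes, I'll repeat the co-stain.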